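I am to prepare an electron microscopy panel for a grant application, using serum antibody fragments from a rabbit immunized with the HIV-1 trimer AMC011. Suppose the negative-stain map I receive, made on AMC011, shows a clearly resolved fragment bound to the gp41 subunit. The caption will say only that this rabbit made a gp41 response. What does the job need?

A hurried caption would go wrong if it called the bare parts of this map untargeted. In AMC011-immunized rabbits, that trimer alone misses gp41 responses that the related AMC009 trimer shows in some animals, so claims of absence call for both.

My caption, though, concerns an antibody that is already visible. Finding further responses on another trimer could not undo it, and would cost twice the material and imaging. I will make the panel from the AMC011 map, color the bound fragment, name the probe, and send it in.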